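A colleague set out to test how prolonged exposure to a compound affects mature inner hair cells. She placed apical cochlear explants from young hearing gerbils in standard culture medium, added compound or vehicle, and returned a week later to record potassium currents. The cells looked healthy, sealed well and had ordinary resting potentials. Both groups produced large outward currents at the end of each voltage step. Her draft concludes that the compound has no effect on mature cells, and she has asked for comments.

Most people would first compare steady outward currents and take a normal resting potential as reassurance. Neither establishes maturity. These cells remain recordable for at least eight days, but millimolar calcium closes most resting transducer channels, removing a depolarising current that keeps them mature. Fast BK current disappears by about day 5, leaving a large, slow delayed rectifier. The immature inward rectifier I_K1 returns, reaching roughly 100 pA by day 8, and can hold the resting potential near normal. Both groups have probably regressed.

The most useful change is to repeat the culture with free calcium at an endolymph-like 40 µM, which increases resting transducer current and preserves more BK. Add roughly 2.2 mM HEDTA and check the free concentration. Using 40 mM potassium instead is less effective.

She should keep apical coils from animals aged 18–24 days at 37 °C on collagen-coated coverslips, in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum, and ampicillin. She needs both acute tissue and vehicle controls cultured equally long, with each current measured separately:

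1. Read BK near −25 mV, 0.7–1 ms after stepping from −84 mV.
2. Subtract this from the current at about 160 ms to obtain the delayed rectifier.
3. Measure KCNQ4 current as peak minus steady inward current at −124 mV.
4. Hyperpolarise from −64 mV to find I_K1, which activates whereas KCNQ4 deactivates. Fitting leak at very negative voltages would subtract real I_K1.

Adding 50 µM d-tubocurarine to some low-calcium dishes tests dependence on transduction, and should bring back BK loss with early I_K1. Her compound could also act indirectly, by blocking transduction or depolarising cells.

These timings rest on few cells, so she should check them on intermediate days. Survival of basal cells, outer hair cells and older tissue is not established, and KCNQ4 loss in explants remains unconfirmed.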